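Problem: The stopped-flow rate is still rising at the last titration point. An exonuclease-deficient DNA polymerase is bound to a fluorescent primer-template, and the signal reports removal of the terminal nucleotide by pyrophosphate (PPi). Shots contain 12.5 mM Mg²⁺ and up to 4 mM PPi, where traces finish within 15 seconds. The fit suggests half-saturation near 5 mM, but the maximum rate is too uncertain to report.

Load PPi with enzyme and DNA in a magnesium-free syringe, put Mg²⁺ in the other, and extend the series to 10 mM final PPi. First confirm that PPi cannot bind without metal. Mg-PPi dissolves only to roughly 5 mM, but takes about 30 seconds to precipitate, so stopping at that limit sacrifices usable shots. Time the delay by turbidity in your buffer.

Fit uncorrected rates to k = kmax[PPi]/(Kd,app + [PPi]). If nucleotide release limits the rate, scaling by calculated metal occupancy predicts a collapse that need not occur. Should early rates actually fall, retest with more Mg²⁺.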